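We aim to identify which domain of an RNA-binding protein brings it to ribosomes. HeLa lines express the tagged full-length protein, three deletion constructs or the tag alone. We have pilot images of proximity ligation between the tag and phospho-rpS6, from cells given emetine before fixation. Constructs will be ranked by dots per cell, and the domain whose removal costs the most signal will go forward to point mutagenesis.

Ranking will wait until the pretreatment is validated. Emetine holds ribosomes on mRNA, but a partner that needs active translation can still leave. If the full-length protein loses signal, an essential domain could look dispensable.

We will repeat the staining with vehicle alone and with cycloheximide at 100 µg/ml for 15 minutes at 37 °C, fixing promptly. Parallel lysates will be blotted for phosphorylated and total eIF2α to detect initiation arrest. We will also blot for the tag and for phosphorylated and total rpS6, since epitope abundance affects counts.

For the full-length protein, retention will be (treated − tag-only)/(vehicle − tag-only). We will rank constructs under mild cycloheximide only if retention is near one and eIF2α phosphorylation remains at baseline. Otherwise, we will rank the vehicle samples.

Puromycin and cycloheximide at 200 µg/ml for one hour will serve as separate disruption controls. Both should markedly lower a translation-dependent signal.

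These conditions rest on evidence from one protein, so we will check on sucrose gradients that ours follows polysomes after mild cycloheximide and leaves after puromycin.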